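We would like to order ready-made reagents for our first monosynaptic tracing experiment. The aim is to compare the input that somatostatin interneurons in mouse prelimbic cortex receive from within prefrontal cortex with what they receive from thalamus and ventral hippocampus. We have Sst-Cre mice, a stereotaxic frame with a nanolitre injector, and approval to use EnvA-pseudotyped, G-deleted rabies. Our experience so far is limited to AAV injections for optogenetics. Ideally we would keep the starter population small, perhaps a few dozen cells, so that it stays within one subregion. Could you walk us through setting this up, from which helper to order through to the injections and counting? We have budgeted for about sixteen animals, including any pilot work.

I would order a Cre-dependent helper with the lower-affinity receptor TVA66T, a Cre-dependent G helper, and EnvA rabies in a contrasting colour. With ordinary TVA, undetectable leak lets rabies directly infect nearby cells, which would inflate your prefrontal inputs, especially with few starters. Try Addgene and the Salk or Stanford vector cores. If packaged TVA66T is unavailable, the Wickersham tTA helper pair works well when carefully diluted.

Inject 50 to 100 nl of mixed helpers at roughly AP +1.9, ML 0.3 and DV 2.2 mm below bregma, at 30 nl/min, waiting ten minutes before withdrawing. Three weeks later (one for the tTA pair), inject 200 nl of rabies at about 10^8 infectious units/ml. Perfuse after seven days.

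Use six mice to pilot three TVA helper dilutions, perhaps 1:3, 1:10 and 1:30, keeping G constant. Reserve three Cre-negative littermates for the chosen dose, one mouse for rabies alone, and six for the experiment. Run the controls first, with the same virus lots and survival time, and dilute further if they show more than a few cells.

Cut 50 micron sections, stain for the helper tags, and count every prefrontal section. Starters carry both helpers and rabies. Check that the Cre-negative mice have no distant label, then subtract their mean count from the prefrontal inputs only. If the comparison is close, see whether it survives subtracting the highest control count. Report each region's share of total inputs, raw and corrected, alongside starter numbers and control counts, excluding brains whose starters spill substantially outside prelimbic cortex.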